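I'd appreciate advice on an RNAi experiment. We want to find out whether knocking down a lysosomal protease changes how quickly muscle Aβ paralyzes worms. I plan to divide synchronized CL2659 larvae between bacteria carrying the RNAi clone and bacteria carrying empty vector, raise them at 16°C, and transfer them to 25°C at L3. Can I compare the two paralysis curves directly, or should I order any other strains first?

Your two curves will come from one batch of worms, inducing Aβ from one GFP-marked array while eating different bacteria. Extra strains become necessary when Rollers are judged against an intestinal GFP control, because Rollers paralyze later with the same construct, as far as informal observation shows. With CL2659 on every plate, you have no marker difference to correct.

Code the plates, upshift them together, confirm the knockdown, and repeat on separate days. Go ahead with the strain you have, and compare RNAi directly with empty vector.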